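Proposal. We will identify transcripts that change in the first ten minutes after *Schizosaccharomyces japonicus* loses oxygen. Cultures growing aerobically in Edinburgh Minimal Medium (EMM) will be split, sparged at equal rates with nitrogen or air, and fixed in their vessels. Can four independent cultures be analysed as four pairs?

Review. Reoxygenation during harvest is the usual concern, but fixing the cells in place deals with it.

The design does carry a familiar medium into a new condition, where its support for growth can't be taken for granted. This yeast can grow anaerobically in EMM at 37 °C at roughly aerobic rates, without added sterols, but laboratories differ for unknown reasons. Anyone needing sustained growth should check locally, after an anaerobic EMM preculture.

Your experiment, though, ends at ten minutes, well within one division. Even if these cells would stall generations later, their immediate response in EMM is exactly what you are asking about. Keep the medium and the aerobic starting cultures. Analyse the four pairs as proposed, with parent culture as a blocking factor.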